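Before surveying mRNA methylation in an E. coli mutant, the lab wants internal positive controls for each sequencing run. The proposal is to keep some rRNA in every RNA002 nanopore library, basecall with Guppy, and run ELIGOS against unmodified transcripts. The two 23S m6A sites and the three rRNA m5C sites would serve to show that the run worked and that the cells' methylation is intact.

A hasty report could reject a good run, or declare the mutant undermethylated, because controls went uncalled. There is at least one wild-type strain in which this setup finds m6A2030 but misses m6A1618, all three m5C sites and m4Cm1402. Outcomes are not uniform across labs, so qualify each control here before using it.

1. **Sequence the wild-type parent by the identical protocol.** This matters most, because a site that is blank in normal cells cannot report on the run or the mutant. Enter blanks as undetermined.

2. **Match depth at each site.** Require at least 20 reads in the mutant, downsample every parental replicate to its coverage, and analyse each separately against the unmodified transcripts. Deeper or pooled data would overstate what the survey can see.

3. **Examine 10 nucleotides on both sides.** Signals can shift or spill over from other modifications.

4. **Accept only sites called in every replicate without a neighbouring explanation.** In a technically sound mutant run, absence at such a site is a candidate loss. Other sites require another method.

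5. **Verify m6A with SELECT qPCR.** Use 100 ng of total RNA, normalise to a nearby unmodified A, and require amplification at least one cycle behind unmodified or knockout RNA. This detects both sites independently of sequencing, although A1618 barely clears the bar. Do not certify full methylation from this or from a parent-like error rate, since neither has been shown to exclude partial loss.

6. **Use CHEUI for m5C controls.** Require a stoichiometry difference of at least 0.1, adjusted P of at most 0.05, and probability of at least 0.9999 in native RNA and below 0.999 in the control. Choose 16S C967 and 23S C1962, because C1407 and m4Cm1402 need weaker criteria. CHEUI also responds to other cytidine modifications and adjacent bases, so its mRNA hits will not be proof of m5C.

If A2030 alone passes step 4, adopt it as the ELIGOS control and drop the other four from that tool's acceptance criteria.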